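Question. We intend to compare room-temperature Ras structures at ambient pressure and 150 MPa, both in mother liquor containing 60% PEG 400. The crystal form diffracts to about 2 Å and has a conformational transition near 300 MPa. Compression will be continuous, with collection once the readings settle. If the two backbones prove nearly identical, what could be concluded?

Model answer. Concentrated PEG can order loops, but it is present equally in both structures and so does not confound the comparison.

The unbroken ramp raises a different question. Forcing a lattice through a change of conformation can disorder it, probably because its molecules switch out of step. Ras crystals bound for pressures above 300 MPa therefore spend a night near 200 MPa first.

That damage requires reaching the transition, and this experiment stops halfway there, where the cell simply shrinks smoothly. Compress and collect as planned. Matching backbones would mean that 150 MPa causes little change in the average backbone structure, in this lattice and medium.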